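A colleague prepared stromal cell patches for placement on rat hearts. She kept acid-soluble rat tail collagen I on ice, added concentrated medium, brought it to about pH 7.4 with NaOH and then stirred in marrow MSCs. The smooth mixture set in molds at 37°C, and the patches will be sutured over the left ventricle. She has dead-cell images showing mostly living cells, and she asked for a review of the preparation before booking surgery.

The step worth a second look is the addition of base, because it causes trouble in a similar procedure. When MSCs are coated onto a heart in PuraMatrix, an acidic self-assembling peptide, prior neutralization creates aggregates and increases cell death. Breaking them up by sonication recovers viability, but the coat then fails to stay on the heart, probably because it must finish assembling there. That peptide is therefore used unneutralized, at 0.8–1.0% final, with cells in Hanks' balanced salt solution.

These patches are made of collagen I, so that concern does not apply. Neutralizing cold collagen and then warming it is the normal way to form its fibrillar gel. The cold slows assembly long enough to mix in the cells, while omitting the base would risk acid injury and poor setting. Sutures will provide the attachment.

She should proceed as planned. She should keep the ingredients on ice, mix the base in thoroughly, confirm the pH, add the cells last and let the patches set fully. Her usual viability check on a spare patch from each batch remains appropriate.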